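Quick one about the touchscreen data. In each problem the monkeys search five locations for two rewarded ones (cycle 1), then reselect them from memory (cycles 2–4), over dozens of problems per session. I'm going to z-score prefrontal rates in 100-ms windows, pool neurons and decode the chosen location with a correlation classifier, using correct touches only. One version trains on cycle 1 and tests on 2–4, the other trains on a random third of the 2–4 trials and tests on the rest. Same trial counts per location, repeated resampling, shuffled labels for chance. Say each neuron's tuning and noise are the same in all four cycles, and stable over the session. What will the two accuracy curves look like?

The obvious expectation is that the two curves lie on top of each other. Both classifiers build their templates from the same number of trials, drawn from the same distribution of responses, and both are tested on cycles 2–4.

You might wonder whether the second version gets a head start because its training and test trials come from the same cycles. That would need those trials to share something that cycle 1 lacks, such as phase-specific tuning, a different noise level or slow drift that links neighbouring trials. You've stipulated identical, stable tuning and noise, and no trial is in both sets, so the cycle number carries no information. Unequal training sets could also open a gap, but you've matched the counts.

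So the obvious expectation holds. Both curves will sit near the shuffled level of about 20% where the neurons carry no location information, rise together as selectivity appears around the touch, and reach the same peak with the same time course, apart from small sampling fluctuations.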